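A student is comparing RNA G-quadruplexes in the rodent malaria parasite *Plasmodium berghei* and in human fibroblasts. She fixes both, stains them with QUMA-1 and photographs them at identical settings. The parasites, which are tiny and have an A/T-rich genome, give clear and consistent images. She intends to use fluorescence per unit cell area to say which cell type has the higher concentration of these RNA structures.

**1. Why might her comparison mislead?**

It assumes that the dye favours RNA equally in both species. In the related *P. falciparum*, much of the fixed-cell signal appears nuclear and DNase-sensitive, with only a portion sensitive to RNase. Whole-cell values could likewise overstate RNA in *P. berghei*. The evidence is scant and comes from another species, so she must check directly.

**2. How can she identify what is stained?**

She should expose fixed, permeabilised samples of each cell type to DNase (about 0.12 U/µl), RNases A and T1, both, or buffer for 60 minutes at 37°C. She then adds 1 µM QUMA-1, with DAPI to find nuclei and verify digestion. Using stage-matched parasites and an unstained sample, she estimates each enzyme's effect as (buffer − digested)/(buffer − unstained), separating nucleus from cytoplasm where feasible.

**3. What may she then claim?**

Fluorescence that RNase abolishes and DNase leaves intact marks candidate RNA quadruplexes, though it does not measure folding in living cells. Without the digests, she cannot rank the two cell types by RNA quadruplex content.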